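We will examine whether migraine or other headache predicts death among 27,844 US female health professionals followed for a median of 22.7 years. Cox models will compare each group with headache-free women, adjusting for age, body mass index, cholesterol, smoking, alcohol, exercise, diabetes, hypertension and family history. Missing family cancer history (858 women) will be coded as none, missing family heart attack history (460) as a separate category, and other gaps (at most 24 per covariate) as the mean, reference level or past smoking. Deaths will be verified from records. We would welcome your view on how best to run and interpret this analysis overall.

This design should give a sound estimate of whether migraine or other headache predicts mortality beyond standard risk factors. The simple handling of missing values could leave residual confounding, but only about 3% lack family cancer history, under 2% lack family heart attack history, and under 0.1% lack each other covariate. Only some will be miscoded, and family history is a modest predictor of overall mortality, so the estimates should barely move. Run the models as planned, check proportional hazards, and report deaths, age-adjusted and fully adjusted hazard ratios, and confidence intervals. The straightforward reading holds: these estimate each headache group's death rate relative to otherwise similar headache-free women.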